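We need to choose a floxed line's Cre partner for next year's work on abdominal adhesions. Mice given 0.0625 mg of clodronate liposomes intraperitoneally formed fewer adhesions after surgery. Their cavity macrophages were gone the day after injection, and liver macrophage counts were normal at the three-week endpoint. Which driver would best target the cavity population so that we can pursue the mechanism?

Normal late liver counts arise when draining liposomes kill most Kupffer cells within a day and monocytes then replace them. Your phenotype could therefore involve the liver, or possibly the omentum.

Before choosing a driver, count F4/80-high, CD11b-intermediate liver cells against controls at 24 hours, surgery and endpoint. Restored totals with a smaller TIM4-positive share reveal replacement. Also give depleted mice 100,000–200,000 congenic cavity macrophages on day eight, then operate and locate the donor cells, including in the omentum. Invest in a cavity-directed driver if the transfer brings adhesions back.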